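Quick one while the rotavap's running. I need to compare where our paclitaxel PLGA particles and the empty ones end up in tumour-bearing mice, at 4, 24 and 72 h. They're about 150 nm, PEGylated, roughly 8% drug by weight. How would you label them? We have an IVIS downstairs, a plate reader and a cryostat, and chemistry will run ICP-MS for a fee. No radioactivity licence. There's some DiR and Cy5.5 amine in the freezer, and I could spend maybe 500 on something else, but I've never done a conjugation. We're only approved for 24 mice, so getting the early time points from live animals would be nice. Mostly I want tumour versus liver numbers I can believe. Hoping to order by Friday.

I'd encapsulate your DiR in both batches, adding about 0.2% of polymer weight to the organic phase. No conjugation is needed.

1. Wash off free dye and check leakage in 50% serum at 37 °C over 72 h, since escaped DiR misleads.
2. Use four mice per formulation per time point, imaging the 72 h group live throughout (745/800 nm). Live imaging underestimates liver, so use it for trends. Before dosing, image both batches at equal particle concentration, since some drugs dim a dye packed in with them, which can look like lower uptake.
3. Perfuse, weigh and solvent-extract tumours and livers. Read on the IVIS against each batch spiked into blank tissue, giving percent injected dose per gram.

By Friday, order alfalfa-free chow to cut background, and ask around for spare untreated tissue. If DiR leaks, blend in ready-made Cy7-PLGA. Metal labelling with ICP-MS is worthwhile if tumour fluorescence proves too weak.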